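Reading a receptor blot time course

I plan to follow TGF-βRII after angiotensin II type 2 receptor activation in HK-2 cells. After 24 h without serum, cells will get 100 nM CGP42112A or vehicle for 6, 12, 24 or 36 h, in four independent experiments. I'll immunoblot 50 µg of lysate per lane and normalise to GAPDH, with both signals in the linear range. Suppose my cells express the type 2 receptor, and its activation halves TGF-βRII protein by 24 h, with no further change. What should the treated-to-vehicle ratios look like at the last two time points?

The treated-to-vehicle ratio should be about 0.5 at 24 h and about 0.5 again at 36 h, forming a plateau.

Because both signals are in the linear range, half as much TGF-βRII gives about half the background-subtracted band intensity. Dividing by GAPDH corrects for small loading differences, and dividing by the vehicle value from the same time point isolates the effect of the agonist. If the receptor falls by half and then stays there, the extra 12 h adds no further reduction. The protein has reached a new steady level at which synthesis balances removal.

By the last harvest, the cells will have spent 60 h without serum if treatment is also serum-free, and that could shift their baseline TGF-βRII. However, each vehicle sample has been starved for just as long as its treated partner, so a shared proportional drift cancels. For example, normalised values of 0.5 and 1.0 at 24 h, followed by 0.4 and 0.8 at 36 h, give the same ratio.

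Calculate the ratio within each of your four experiments, then summarise across them. Individual values will scatter, as immunoblot measurements do, so a small difference between the two means would not indicate recovery or continued loss. At both times, the treated bands should be roughly half as intense as their vehicle partners, with similar GAPDH bands.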